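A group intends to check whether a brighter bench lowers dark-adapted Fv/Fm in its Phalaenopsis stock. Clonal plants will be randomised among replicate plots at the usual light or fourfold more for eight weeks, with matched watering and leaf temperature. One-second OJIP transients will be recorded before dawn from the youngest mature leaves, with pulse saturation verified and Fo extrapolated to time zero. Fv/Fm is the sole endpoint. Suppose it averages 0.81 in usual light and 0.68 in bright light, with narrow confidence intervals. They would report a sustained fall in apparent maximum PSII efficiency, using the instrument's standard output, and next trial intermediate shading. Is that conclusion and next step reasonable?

Fourfold brighter light also warms leaves and dries the growing medium, either of which could depress Fv/Fm. Leaf temperature is matched, which removes heating. Matched watering does not guarantee identical water status, but any remaining difference would be a consequence of the brighter bench, and mild water deficit usually has little effect on this ratio. Randomised clones in replicate plots deal with genotype and position.

Darkness reopens reaction centres, but in Phalaenopsis it also coincides with CAM acid accumulation, and dark metabolism can partly reduce the plastoquinone pool and raise Fo. Both groups are sampled at the same phase, however, and the control value of 0.81 shows that the procedure does not itself give low readings. A contribution specific to bright-grown plants would affect the explanation of the fall, which the word "apparent" leaves open. A full night also allows rapidly reversible quenching to relax, so whatever remains is fairly called sustained.

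The measuring pulse begins closing centres as soon as it starts, which could inflate Fo, but extrapolation to time zero addresses that. A thick, light-acclimated leaf might be harder to saturate, lowering Fm, but saturation has been verified. The optics mainly sample the upper cell layers, which receive the most light, so the result need not describe the whole leaf thickness. No claim about whole-leaf photosynthesis is being made. Changes in pigment content or chloroplast position alter signal strength, but largely cancel in the ratio.

The size of the difference also matters. Moving from 0.81 to 0.68 raises Fo/Fm from 0.19 to 0.32, equivalent to a rise in Fo of nearly 70% or a fall in Fm of about 40%. Small residual measurement errors are unlikely to produce that. Photodamage and sustained protective quenching could each contribute, but both point to excess light and lead to the same practical response.

The conclusion is reasonable as worded, and the group should go ahead with the trial of intermediate shading.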